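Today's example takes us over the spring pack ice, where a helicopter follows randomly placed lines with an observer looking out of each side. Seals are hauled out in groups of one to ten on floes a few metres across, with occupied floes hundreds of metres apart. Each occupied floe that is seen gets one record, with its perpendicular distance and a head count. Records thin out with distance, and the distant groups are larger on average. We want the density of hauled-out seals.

Now, when should fewer, larger groups at long range make you hesitate? It should when observers have to decide where a sprawling aggregation ends. They may carve it up nearby and merge it farther out, imitating lost detections. In that case you would plot total animals per distance band and use a strip if the totals were flat.

But look at our unit. It is one small floe, far from the next occupied one, recorded once. Five seals on a floe make the same record at any range. There is nothing to carve up or merge, so the ordinary reading stands: small groups are harder to see far away.

Go ahead, then, with standard distance sampling. Fit half-normal and hazard-rate detection functions with group size as a covariate, compare them by AIC and check the fit. Divide each head count by its fitted detection probability, add these up, and divide by 2wL, where w is the truncation distance and L is the length flown. Bootstrap the lines for an interval. As always, this assumes that groups on the line itself are seen.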